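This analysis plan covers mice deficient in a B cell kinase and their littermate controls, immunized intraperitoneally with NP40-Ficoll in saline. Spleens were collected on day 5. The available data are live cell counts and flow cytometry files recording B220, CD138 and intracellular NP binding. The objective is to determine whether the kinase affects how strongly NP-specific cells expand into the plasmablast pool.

Such data arise when repeated haptens on a polysaccharide cross-link B cell receptors and drive plasmablast formation. Heavy haptenation can conceal altered competition when hapten binders overwhelm cells recognizing a protein carrier such as OVA. Ficoll supplies no protein epitopes, so there is no such rivalry to uncover, and NP staining alone is appropriate.

We will multiply the NP-binding CD138+ fraction of live cells by each spleen's live count, compare log counts between genotypes with Welch's t test, and report the fold difference with its 95% confidence interval.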